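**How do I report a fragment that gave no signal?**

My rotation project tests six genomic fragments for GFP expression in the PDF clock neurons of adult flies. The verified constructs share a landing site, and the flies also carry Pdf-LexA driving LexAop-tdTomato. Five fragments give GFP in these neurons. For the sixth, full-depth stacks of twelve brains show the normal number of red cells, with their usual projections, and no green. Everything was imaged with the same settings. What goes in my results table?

**Best answer:** Most people would simply mark the fragment inactive, and here that is right. That reading becomes unsafe when the target cells might be missing or changed in the negative line, which calls for an independent marker stain and an inconclusive verdict if the marker is gone too. Your tdTomato is driven independently of the fragment and already identifies normal PDF neurons in those same brains. Skip further staining and enter, "No GFP detected in tdTomato-positive PDF neurons in twelve adult brains." Your overall tally is five active fragments out of six.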